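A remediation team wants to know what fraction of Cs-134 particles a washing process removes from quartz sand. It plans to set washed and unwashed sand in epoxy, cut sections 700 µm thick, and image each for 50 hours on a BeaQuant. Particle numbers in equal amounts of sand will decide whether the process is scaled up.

The usual calculation, removal = 1 − (washed spots ÷ unwashed spots), assumes that every spot is a particle. Air pockets on thick epoxy add weak false spots to both counts.

**1. How could that mislead the team, and what prevents it?**

Equal numbers of false spots in both sections make washing look less effective, and unequal numbers can bias the result either way. Polishing both to under about 100 µm nearly eliminates the pocket signals.

**2. How should the remaining weak spots be examined?**

Divide the full run into 25 two-hour bins, and plot the proportion of each spot's counts falling in each. As groups, pockets build up for about 4–10 hours and flatten, particles run steadily, and dust and electronic artifacts decline. Reliability for individual spots remains unsettled.

**3. If a section stays thick, when may a rising spot be omitted?**

Omit it as a probable artifact only when, in the same run, visible pockets far from particles rise while an intact blank and confirmed particles, faint ones included, stay flat. Then calculate removal from the screened counts.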